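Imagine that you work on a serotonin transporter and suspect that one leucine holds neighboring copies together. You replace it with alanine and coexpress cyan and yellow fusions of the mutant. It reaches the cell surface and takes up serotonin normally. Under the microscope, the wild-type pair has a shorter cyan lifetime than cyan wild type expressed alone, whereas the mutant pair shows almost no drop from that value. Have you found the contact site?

A donor's measured lifetime comes from two things: how fast it decays by itself, and how fast it hands energy to an acceptor. For your mutant, you have measured only their combination. A substitution far from a flexibly attached tag can be accompanied by a baseline change of a few tenths of a nanosecond, enough to cancel the whole FRET signal. Normal uptake doesn't exclude this. The mechanism and prevalence are unknown, so you have to look.

Go back and express each transporter both as cyan alone and as cyan plus yellow, in one session. Image the membranes with identical settings, at low density, alongside a non-interacting control pair. Compare the cyan-only samples first. If they disagree beyond replicate scatter, check the mutant's construct and emission spectrum.

Then compute E = 1 − τ(cyan plus yellow)/τ(cyan alone) within each variant, using amplitude-weighted lifetimes. If the mutant simply starts from a longer lifetime, its missing FRET will reappear. If its efficiency stays low, you have a candidate contact to test by co-immunoprecipitation.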